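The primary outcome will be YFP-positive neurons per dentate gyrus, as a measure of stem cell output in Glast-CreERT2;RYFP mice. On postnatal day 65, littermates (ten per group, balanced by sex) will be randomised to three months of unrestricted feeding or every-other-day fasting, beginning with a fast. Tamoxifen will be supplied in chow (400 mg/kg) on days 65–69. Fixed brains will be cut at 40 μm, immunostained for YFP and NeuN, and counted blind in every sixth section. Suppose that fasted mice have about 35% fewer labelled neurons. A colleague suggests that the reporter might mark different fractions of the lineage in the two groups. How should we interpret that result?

Let's write down what makes a neuron count. A Glast-expressing stem cell must receive enough tamoxifen to recombine the reporter, and its descendants must then become neurons and survive. Our total is therefore roughly the number of stem cells initially labelled multiplied by the surviving neurons per labelled cell. We want the second term, so the first must match between groups.

Now let's draw the calendar. Tamoxifen is in the food on days 65 to 69, and the fasting group has no food on days 65, 67 and 69. They get two days of dosing while controls get five. At equal intake per feeding day, that is 40% of the control dose. Even if hungry mice eat one and a half to two times as much, we reach only roughly 60 to 80%. Tamoxifen chow is unpalatable, so early avoidance by controls could narrow the gap, but we cannot count on it closing.

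Would that matter? If two feeding days saturated recombination, it would not, but a short course of chow is likely to give partial, dose-dependent labelling. Suppose fasting does nothing to neurogenesis and simply labels 35% fewer stem cells. We would see 35% fewer YFP-positive neurons, exactly our result, and the likely dose shortfall is large enough to do that. Randomisation offers no protection because the dosing difference arises from the assigned diet.

So our colleague is right, and we cannot read this as reduced stem cell output. Unequal labelling could well explain much or all of it. We should give tamoxifen by weight-based injection or gavage, allow a washout of a week or two, and then randomise to the diets. In the existing brains, we can measure the YFP-positive fraction of radial stem cells and count a reporter-independent marker such as doublecortin. Neurons per labelled stem cell would also help, though only as a partial correction, since three months of fasting could change that denominator too.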